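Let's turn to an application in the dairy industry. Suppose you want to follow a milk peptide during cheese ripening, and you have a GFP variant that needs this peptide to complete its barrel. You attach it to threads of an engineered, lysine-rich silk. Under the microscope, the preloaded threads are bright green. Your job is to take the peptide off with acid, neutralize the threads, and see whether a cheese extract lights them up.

Look at the local charges first. Lysine makes this silk positive. If the emptied pocket is edged with negative residues, it may stick to the thread, and your low-salt preparation will miss the peptide. So screen that attraction with 1.0–1.25 M NaCl while you strip and while you refold. With Ultrabithorax scaffolds, half molar is too weak, and one and a half leaves excessive background. We can't assume silk has the same optimum, so bracket that range and choose the best contrast between threads given pure peptide and threads given none.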